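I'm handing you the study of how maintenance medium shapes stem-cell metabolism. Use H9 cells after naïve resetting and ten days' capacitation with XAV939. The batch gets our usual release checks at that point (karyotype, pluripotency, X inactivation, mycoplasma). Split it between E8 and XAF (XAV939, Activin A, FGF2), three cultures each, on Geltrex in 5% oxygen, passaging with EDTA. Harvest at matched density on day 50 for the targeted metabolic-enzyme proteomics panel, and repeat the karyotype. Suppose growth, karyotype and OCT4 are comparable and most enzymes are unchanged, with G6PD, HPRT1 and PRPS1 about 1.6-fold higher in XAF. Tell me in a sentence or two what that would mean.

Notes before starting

The tempting reading is that XAF promotes nucleotide supply, since G6PD feeds the pentose phosphate pathway, PRPS1 makes PRPP and HPRT1 uses it for purine salvage. But growth is comparable, so I have no evident extra demand, and most other enzymes stay put. Density, oxygen and matrix are matched, and similar OCT4 argues against enough differentiation to shift bulk protein by 60%.

What else do these three share? They are all on the X chromosome, and H9 is female. An extra X in a large share of cells would show in the repeat karyotype, so I can set that aside. A second active X would look perfectly normal there. Naïve resetting reactivates the silent X, silencing has to be re-established afterward, and it can erode during prolonged culture. Our release check covers X inactivation only before the split, leaving weeks in which the two media could maintain it differently or favor different cells.

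The size fits as well. Two active copies would give up to about twice the protein, so 1.6-fold is roughly what I would get if these loci were expressed from both copies in 60% of XAF cells and from one in E8. Three agreeing cultures would not distinguish that from metabolic regulation, because they share a starting batch and the medium could affect silencing reproducibly. Unchanged PGK1 or PDHA1, if they are on the panel, would not exclude it either, since erosion is patchy.

I will make one addition, saving cells from every culture at day 50 for nascent RNA FISH on these three genes alongside XIST, to count transcribing copies per nucleus. I think dosage is the likelier explanation, though it is unproven. My reply will be that all three enzymes are X-linked, so the increase probably reflects less complete X inactivation in XAF. We should call it direct metabolic regulation only if both arms prove equally silenced at those loci at harvest.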